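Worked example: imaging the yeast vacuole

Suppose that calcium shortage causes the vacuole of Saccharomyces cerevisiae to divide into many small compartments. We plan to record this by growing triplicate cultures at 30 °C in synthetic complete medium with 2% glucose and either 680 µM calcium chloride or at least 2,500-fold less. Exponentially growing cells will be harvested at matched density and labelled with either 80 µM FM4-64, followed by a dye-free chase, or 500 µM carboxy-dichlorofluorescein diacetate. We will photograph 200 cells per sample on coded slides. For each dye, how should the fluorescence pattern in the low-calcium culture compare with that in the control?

The two dyes mark different parts of the same organelle. FM4-64 inserts into the plasma membrane and travels by endocytosis to the vacuolar membrane during the chase. Carboxy-dichlorofluorescein diacetate diffuses into the cell and is hydrolysed to a fluorescent product that accumulates in the vacuolar lumen.

With calcium at about 0.27 µM or less, we might wonder whether dead or poorly labelled cells could be mistaken for cells with divided vacuoles. The cultures are harvested while growing exponentially, however, so most cells are alive and metabolically active. Poor uptake would give a dimmer signal, and dead cells generally stain diffusely or not at all. Slow endocytosis could leave some FM4-64 in endosomal dots, but it would not make the second dye, which enters independently, divide a single large lumen into many small ones. Staining failure would therefore not reproduce the expected pattern with both dyes.

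With FM4-64, control cells should show roughly one to three large red rings, whereas low-calcium cells should show many small rings, often clustered like grapes, with the smallest appearing as dots. With carboxy-dichlorofluorescein diacetate, controls should show one or a few large, filled green compartments, whereas low-calcium cells should show numerous small, filled green spots. For both dyes, a clearly greater fraction of the 200 cells scored should have this fragmented pattern in the low-calcium cultures.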